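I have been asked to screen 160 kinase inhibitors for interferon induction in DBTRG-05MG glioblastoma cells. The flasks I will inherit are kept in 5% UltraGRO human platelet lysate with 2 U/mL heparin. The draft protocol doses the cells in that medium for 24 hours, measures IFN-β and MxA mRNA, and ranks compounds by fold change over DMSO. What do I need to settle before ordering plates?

The medium has to change first. In this line, that lysate with heparin raises phospho-STAT1, phospho-STAT2, phospho-IRF3 and both of my transcripts within two days, so my DMSO wells would already be stimulated. Dividing by them would conceal this, and might either flatten real hits or flatter compounds acting on primed cells. Halving the lysate still leaves phosphorylation up.

Every well will therefore get 10% fetal bovine serum (FBS), with no lysate or heparin. If I can find a vial never grown in lysate, I will screen with that.

To qualify the inherited flasks, I will compare unstimulated cells in their current medium, FBS, and FBS plus 2 U/mL heparin. I will blot phospho-STAT1 and measure both transcripts in triplicate at 24 and 48 hours, with interferon-treated wells to show responsiveness. Borrowed FBS cultures that have never met lysate will be the reference, as freshly switched cells may stay activated.

If my cells in FBS match that reference and respond, I screen. If they read high, I try two or three FBS passages and retest. If they are still high, I replace the stock.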